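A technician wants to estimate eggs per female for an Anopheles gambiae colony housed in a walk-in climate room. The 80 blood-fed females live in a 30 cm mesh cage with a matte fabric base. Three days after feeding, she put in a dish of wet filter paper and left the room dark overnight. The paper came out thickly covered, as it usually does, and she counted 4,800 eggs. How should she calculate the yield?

Start from where eggs can land. If N females lay an average of m eggs each, and a fraction f reaches the dish, the dish count is D = N × m × f. Rearranging gives m = D / (N × f). The usual calculation, D / N, therefore assumes that f is close to one.

That assumption can fail in a walk-in cage with a reflective metal floor. The dish occupies well under one percent of the floor, and in darkness females often lay on the metal, probably because it resembles water. There, one would put the dish near the resting shelter and aim a dim lamp at it all night.

Here only the room is a walk-in. The females are confined to a 30 cm cage with a matte base, so they are always close to the dish and have no shiny floor beneath them. The cage also yields well routinely. It is reasonable to take f as about one.

Thus m = 4,800 / 80 = 60 eggs per blood-fed female for that night. She can keep collecting in the dark.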